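A dim array of split mNeonGreen3A tags is easily mistaken for a scarce protein. Each tag should light up on binding a partner fragment, but several in a row barely outshine one, probably because their greasy residues stick together.

Similarly, poor release from a gel film need not mean that it holds little drug. Packing more poorly soluble nanoparticles into a slowly disintegrating film can reduce the mass released, probably through precipitation inside. In both cases, output stops tracking input at high loading.

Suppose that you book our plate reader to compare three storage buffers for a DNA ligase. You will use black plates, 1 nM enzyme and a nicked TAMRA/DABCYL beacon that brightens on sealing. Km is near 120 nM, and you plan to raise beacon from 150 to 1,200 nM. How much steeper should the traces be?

Your forecast depends on a signalling molecule performing normally at heavy loading, where contact between neighbours can reduce output. The beacon is your tag or drug, and fluorescence your output. Kinetics predicts about 1.6 times the rate, but you may see shallower traces and underrate all three buffers.

This assay has a ceiling of its own. For one such beacon, brightening lags above roughly 300 nM, although limited gel evidence indicates unimpaired ligation. Quenching between molecules is an untested explanation, so we cannot suggest a redesign. Compare buffers at 150 nM, and locate your ceiling with wells at 300, 600 and 1,200 nM. Before calling any downturn inhibition, measure product from quencher-free substrate on a urea gel.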